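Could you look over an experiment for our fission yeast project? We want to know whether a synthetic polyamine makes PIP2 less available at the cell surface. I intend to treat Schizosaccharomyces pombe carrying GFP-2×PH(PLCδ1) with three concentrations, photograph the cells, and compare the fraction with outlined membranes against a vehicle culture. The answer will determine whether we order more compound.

Include partly PIP2-depleted cells before deciding. In budding yeast, neomycin reduces membrane labeling after partial depletion, yet leaves normal cells outlined. Treat that as a possibility to check in your species.

Try inducible myristoylated p110α to lower PIP2, alongside a kinase-dead strain. Give each vehicle, polyamine or neomycin, and compare live cells within strains. Induction and dosing will need working out locally.

A response won't establish sequestration, since competition with the probe and leakier or more fragile cells both remain possible explanations. Postpone rejecting the polyamine until you've run this comparison.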